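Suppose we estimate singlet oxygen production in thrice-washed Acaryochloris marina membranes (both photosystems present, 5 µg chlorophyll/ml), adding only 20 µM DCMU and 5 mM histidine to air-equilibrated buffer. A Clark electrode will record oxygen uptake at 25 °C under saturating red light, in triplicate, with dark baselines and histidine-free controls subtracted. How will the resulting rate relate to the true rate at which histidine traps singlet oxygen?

The oxygen starts in solution and becomes singlet oxygen on meeting a chlorophyll triplet, chiefly one formed by charge recombination in Photosystem II. If it relaxes or is physically quenched, it returns to the dissolved pool and the electrode sees nothing. If it reacts with histidine, one O₂ is removed in forming the initial peroxide. Later breakdown could release a little oxygen or consume more, but during a short initial measurement the stoichiometry should stay near one to one.

Other oxygen fluxes could matter, particularly reduction to superoxide by Photosystem I. That requires a continuing electron supply. DCMU blocks electrons from Photosystem II, washing removes soluble donors, and no ascorbate or mediator has been added. Histidine is a poor electron donor, so it is unlikely to sustain a competing flux. Residual oxygen evolution, respiration and electrode drift should largely cancel in the controls.

The subtraction could also remove slightly too much, because histidine may intercept singlet oxygen that would otherwise oxidise the membranes. However, those reactions occur mostly close to the source, where dissolved histidine competes poorly. Singlet oxygen reaching such a dilute buffer would otherwise mostly just relax, so this error should be small.

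The corrected initial uptake rate should therefore approximately equal the true rate of chemical trapping by histidine, at about one O₂ per trapping event. It will be lower than total singlet oxygen production, because some is quenched within the membranes and 5 mM histidine captures only roughly half of what escapes into the water.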